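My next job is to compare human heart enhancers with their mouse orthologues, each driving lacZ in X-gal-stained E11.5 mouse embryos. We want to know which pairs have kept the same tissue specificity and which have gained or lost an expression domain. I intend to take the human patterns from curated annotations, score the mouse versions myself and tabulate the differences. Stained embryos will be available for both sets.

An omission in one list would look like evolution. Some enhancers recorded as heart-only work in liver too, going by expert eyes and unmeasured single-embryo images. I could end up reporting a mouse-specific liver gain that both orthologues share.

I'll therefore code both sets to conceal species and annotation, and score every liver afresh. Pairs accessible in fetal liver go first, though that ordering is only a reasonable bet and excuses none of the others. From each set I'll paraffin-section a few remaining negatives at 5 µm, skipping xylene lest it remove stain, and view them in bright field and with H&E. A known positive liver processed alongside must keep its blue, and a stained nontransgenic liver must lack it.

Is this certain to catch what was missed? No. Re-review can recover liver activity and sections can confirm it, but it hasn't been shown that sections find more than careful rescoring does.

If mine do, I'll section both members of a pair before claiming a liver gain or loss. If the readings match, I'll compare orthologues using the new whole-mount scores.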